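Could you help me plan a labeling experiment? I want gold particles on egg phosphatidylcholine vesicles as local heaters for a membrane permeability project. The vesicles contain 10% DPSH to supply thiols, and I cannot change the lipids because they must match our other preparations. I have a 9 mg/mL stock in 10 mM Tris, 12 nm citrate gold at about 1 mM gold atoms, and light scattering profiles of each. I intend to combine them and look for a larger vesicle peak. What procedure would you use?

Your vesicles need to be positive when they meet the gold. Phosphatidylcholine has no net charge at neutral pH, but DPSH contributes an anionic phosphate. The resulting surface repels citrate gold before the thiols can reach it. Since your composition is fixed, use acid to reverse the charge temporarily.

1. Reserve some untreated vesicles and gold as references. Measure the vesicles' zeta potential in your Tris, expecting a few tens of millivolts below zero.
2. Titrate the 9 mg/mL liposomes with 1 M HCl until the zeta potential is positive. You may need a pH near 2. This is the decisive step, so take each reading at the sample's pH, without diluting into neutral buffer.
3. Start 220 µL of colloid stirring. Never acidify it on its own, since it will clump within minutes.
4. Add 50 µL of acidified liposomes, wait three minutes, and add another 50 µL.
5. Keep stirring at room temperature for two hours.
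6. Dialyze overnight against cold Tris and confirm that the pH has recovered. Bound gold stays attached once the acid is gone.
7. Repeat the light scattering alongside your references. You want a Z-average about 15–45 nm larger, polydispersity no higher than about 0.2, and no peak from free gold or aggregates. Zeta potential cannot tell you whether this route worked.
8. Try several mixing ratios and keep the most heavily loaded one that stays dispersed.

Please do not rely on the vesicle peak alone, because its fitted position can rise even while the gold is free. A real size increase does not establish full coverage either, and the evidence for Au–S bonding is indirect. These conditions rest on few formulations, so try a small batch of your egg lipid first, with a thiol-free sample treated identically.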